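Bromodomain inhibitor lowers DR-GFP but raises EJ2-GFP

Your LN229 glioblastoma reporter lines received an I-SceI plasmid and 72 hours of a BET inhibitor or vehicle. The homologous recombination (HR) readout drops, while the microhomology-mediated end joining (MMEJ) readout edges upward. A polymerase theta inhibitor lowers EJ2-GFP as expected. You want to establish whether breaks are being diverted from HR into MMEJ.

**Possible cause:** The drug may generate GFP independently of I-SceI, so that even strongly inhibited MMEJ appears preserved. Your polymerase theta control shows that the reporter responds, but it cannot detect fluorescence caused by another compound. Extra replicates and transfection normalization also miss it.

**Deciding test:** In both lines, run four conditions with matched dosing and timing: vehicle alone, drug alone, vehicle plus I-SceI, and drug plus I-SceI. Begin by comparing the first two. If they agree, the standard analysis is reasonable. If drug alone adds substantial GFP relative to what the nuclease induces, report the assay as confounded. Do not rely on subtracting it, as the two signals need not sum.

**Remedy when background rises:**

1. Prepare non-replicating plasmid reporters for HR, MMEJ and non-homologous end joining (NHEJ) in separate colors, and linearize them in vitro.
2. After about two hours of drug or vehicle, introduce them into parental LN229 cells with a transfection marker in a fourth color.
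3. Give matching wells intact reporters under every treatment, because BET inhibition can change expression.
4. At 24 hours, acquire flow data and make sure cell cycle distribution is unaltered.
5. Obtain F by dividing the reporter's positive count times mean intensity by the equivalent marker product. Compare drug and vehicle using percent repair = 100 × F(cut)/F(intact).
6. Check that blocking polymerase theta removes most MMEJ. Blocking DNA-PKcs should almost eliminate NHEJ and increase the other two severalfold.

**What you can conclude:** Consider diversion between pathways only once background is excluded. If plasmid HR and MMEJ both decline, inhibition of both is supported. It remains unproven in chromosomes, given the briefer treatment and the plasmids' lack of replication and native chromatin. The artifact is documented for just one BET inhibitor and reporter line, so your own drug-alone wells must settle whether it occurs here.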